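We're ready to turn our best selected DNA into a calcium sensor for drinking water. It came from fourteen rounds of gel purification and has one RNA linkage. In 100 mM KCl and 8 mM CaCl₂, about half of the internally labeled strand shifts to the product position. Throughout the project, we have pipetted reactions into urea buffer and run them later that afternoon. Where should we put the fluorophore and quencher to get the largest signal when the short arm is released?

They would go on opposite sides of the RNA linkage, but hold the order until you know an arm is released. Your samples sat in urea with potassium and calcium. Cations can fold guanine-rich DNA into compact forms that reach the product position uncut, so your rounds may have rewarded shape alone. Even calcium dependence would not exclude this. Evidence on how often it occurs is thin, so test your own strand.

1. Recover the shifted band, heat it without salt and immediately run it against full-length and product markers. Reversion to full length means it was uncut.
2. Assay an all-DNA version with your old procedure. If it still shifts, that shift is not RNA cleavage.
3. Remeasure activity. Add EDTA to 16 mM, then ethanol-precipitate and wash with 70% ethanol to remove the potassium that EDTA leaves behind. Take up in 7 M urea and EDTA, heat for five minutes at 90 °C, and load without any wait.
4. Label both ends differently and look for two separate fragments.

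If scission holds up, order the sensor. Otherwise, reselect from an early pool, using step 3 every round.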